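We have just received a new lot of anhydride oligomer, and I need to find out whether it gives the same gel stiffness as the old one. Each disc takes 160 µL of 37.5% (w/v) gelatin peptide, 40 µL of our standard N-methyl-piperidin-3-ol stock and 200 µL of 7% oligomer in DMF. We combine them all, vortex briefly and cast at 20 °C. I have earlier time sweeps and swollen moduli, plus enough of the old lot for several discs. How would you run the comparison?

Use your usual one-tube preparation for both lots, and cast them side by side. The order of mixing becomes a concern when the base is concentrated K₂HPO₄, which forms a white precipitate with gelatin peptides. In that case the two must be mixed until clear before any oligomer goes in, or a good lot could yield misleadingly soft gels. You are using N-methyl-piperidin-3-ol, so there is no such precipitate to clear and no reason to expect a benefit from an extra stage.

1. Prepare enough peptide and base stock for the whole job, so that the oligomer is the only ingredient that differs.
2. Make a fresh 7% solution of each lot in dry DMF. Keep both capped, because moisture hydrolyses anhydrides.
3. Bring the solutions to 20 °C and set out labelled moulds.
4. For each disc, combine 160 µL of peptide, 40 µL of base and 200 µL of oligomer, and start the timer.
5. Vortex for 5 s and cast immediately. Make several independently mixed discs per lot, alternating between old and new.
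6. Run a rheometer time sweep on a further mixture from each lot, keeping the loading delay, strain and frequency the same.
7. Cure, wash and swell all the discs on your normal schedule.
8. Measure swollen storage modulus with identical settings, then weigh, dry and reweigh the discs for water content and dry mass. Correct for any buffer salts.

Judge the difference between lots against the scatter within each lot and the tolerance your application allows. The fresh discs from the old lot are your main reference, while the earlier records show whether that material or your procedure has drifted. If the old lot behaves as before and the new one is consistently softer, examine the new oligomer, starting with its intact anhydride content.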